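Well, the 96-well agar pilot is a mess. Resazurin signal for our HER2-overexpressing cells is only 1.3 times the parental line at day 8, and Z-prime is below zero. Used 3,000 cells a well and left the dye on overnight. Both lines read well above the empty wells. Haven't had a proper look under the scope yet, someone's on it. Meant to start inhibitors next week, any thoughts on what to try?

My bet is that resazurin is reporting parental cells that are alive but not forming colonies, while the overnight incubation pushes both lines towards a plateau. Day 8 is also early for growth to outweigh that background.

Look under the scope before changing anything. HER2 colonies beside parental single cells means the readout is the problem. Colonies in both suggests permissive medium, so reduce or omit any EGF. Few colonies in either means they need longer, or HER2 expression needs checking. A monolayer on the plastic calls for a better base layer or ultra-low attachment plates.

For the next pilot, try 500, 1,500 and 3,000 cells, with and without EGF, in 0.35% agar over 0.6%. Read separate plates on days 0, 10 and 14, at one, two and four hours after adding dye. Subtract cell-free agar blanks and fill the edge wells with PBS. Include at least eight wells each of HER2 cells with vehicle or 1 µM lapatinib, since that's the comparison your Z-prime should use.

I'd delay the inhibitors until Z-prime approaches 0.5, and use next week to find dose ranges in monolayer. If resazurin still can't separate visibly different wells, switch to imaging colony area.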